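A fertile maize plant can lack the very mutation that restored fertility to its male-sterile family. New restorers arise at other genes, and crosses select them because only restored pollen works. Insisting that every fertile relative carry a candidate can thus discard the correct gene.

In brain imaging, EEG equipment, probably its cables, can dim part of an MRI scan. A brightness threshold then excludes living cortex, which appears silent. Each filter rejects something real for lacking a usual property.

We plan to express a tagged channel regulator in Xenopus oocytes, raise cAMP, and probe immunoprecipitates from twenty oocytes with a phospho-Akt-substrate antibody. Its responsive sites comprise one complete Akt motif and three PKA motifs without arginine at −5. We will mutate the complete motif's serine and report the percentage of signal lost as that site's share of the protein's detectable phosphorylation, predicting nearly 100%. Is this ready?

That prediction scores every imperfect candidate as zero without examining it, and such scoring inflates the importance of whatever passes. Full consensus is our perfect-inheritance rule or brightness threshold, and the PKA motifs are the rejects. We risk mistaking their signal for a failed mutation.

Akt-substrate antibodies can detect PKA-type sites lacking the −5 arginine. Suspect that this band will outlast one substitution, although that needs checking for this protein in oocytes.

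1. Drop the prediction, since motif fit cannot give a percentage.
2. Inject wild type, all four singles and combined mutants, including the quadruple.
3. Normalise to recovered protein, then divide each mutant's stimulated-minus-basal signal by wild type's.
4. Identify the combination that removes induction, and confirm that it still functions.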